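An additive can change a signal without changing what the signal stands for. I've been reading about droplets tracked with the dye DiD. Loading them with curcumin dims the dye, by an unknown mechanism, so equal uptake by cells could look unequal. What carries over is the need to ask whether my treatment touches my indicator.

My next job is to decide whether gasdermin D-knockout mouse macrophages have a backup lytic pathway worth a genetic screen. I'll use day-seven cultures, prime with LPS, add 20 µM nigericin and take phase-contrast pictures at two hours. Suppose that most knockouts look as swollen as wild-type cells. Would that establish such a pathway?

My indicator is swelling, and I'd be adding something that moves ions. Nigericin could be to shape what curcumin is to brightness, though only the pattern is shared. It can make these knockouts look necrotic with apoptotic caspases active, probably osmotically. I might end up screening for the cause of an artefact.

Since labs report different outcomes, I'll check nigericin against 5 mM ATP, the better trigger for shape, with an NLRP3-inhibited control. I'll film every few minutes with a caspase-3/7 substrate and 0.1 µg/mL propidium iodide. Positivity alone won't help, as pyroptotic cells show it too. I'll count swelling with simultaneous signals as primary lysis, and shrinkage with caspase signal clearly first as apoptosis, even if lysis follows.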